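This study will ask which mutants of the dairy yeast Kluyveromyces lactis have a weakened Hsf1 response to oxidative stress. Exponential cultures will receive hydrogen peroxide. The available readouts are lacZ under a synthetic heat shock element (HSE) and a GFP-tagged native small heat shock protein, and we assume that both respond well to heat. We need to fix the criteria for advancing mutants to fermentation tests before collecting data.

Neither reporter may reject a mutant until it has detected peroxide in the parent strain. In Saccharomyces cerevisiae BY4741, peroxide can induce HSE-lacZ without clearly raising tagged Hsp26 or Btn2, although all respond to heat. The reason is unknown, and findings vary by laboratory. For K. lactis this is a risk that we will check, since automatic confirmation with an unresponsive reporter would remove useful mutants.

We will first spend a few days testing both reporters in three wild-type cultures. Each will supply a matched mock, a heat treatment and two peroxide doses, sampled early and late. Induction will be the treated signal divided by the mock signal, corrected for background and cell amount.

Starting conditions will be borrowed from BY4741 and adjusted to this yeast's tolerance. They are 42°C for 20 minutes, or 3 mM peroxide for 30 minutes followed by 20 minutes at 30°C. We will work at A600 0.2–0.8, because BY4741 can lose both responses in stationary phase.

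Should heat alone work, we will measure target mRNA before recording no detectable activation. Should heat fail as well, we will review culture density and the assay.

A response confined to one reporter will remain a candidate. Our first attempt to link it to Hsf1 will be to measure target mRNA and mutate the responding promoter's HSEs. If induction is unchanged by the mutation, we will not attribute it to Hsf1.

Mutants with reduced induction will receive a second stress to show that the reporter functions. Failure with heat will not automatically exclude them, because a gene can be needed for the heat response itself, as SIR2 is for HSE-lacZ in BY4741.

If both reporters detect peroxide in the parent at the same dose, time and growth phase, mutants must pass both. If only one does, we will advance mutants on that reporter alone.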